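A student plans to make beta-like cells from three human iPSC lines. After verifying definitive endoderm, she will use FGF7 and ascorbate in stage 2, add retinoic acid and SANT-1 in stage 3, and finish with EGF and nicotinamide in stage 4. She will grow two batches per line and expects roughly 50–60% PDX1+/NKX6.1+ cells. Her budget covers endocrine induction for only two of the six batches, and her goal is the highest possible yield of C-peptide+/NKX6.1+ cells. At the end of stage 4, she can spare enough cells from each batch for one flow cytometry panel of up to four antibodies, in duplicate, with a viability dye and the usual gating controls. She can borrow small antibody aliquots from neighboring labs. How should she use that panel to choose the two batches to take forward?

If all six batches land near 50 to 60% PDX1+/NKX6.1+, that percentage will barely separate them. A gap of a few points could come from staining or gate placement. The useful question is whether the double-positive cells are equally likely to become beta-like cells.

They may not be. FGF7 and retinoic acid pattern a gut tube whose neighboring regions include stomach and intestine, and lines can respond differently to the same doses. Verified endoderm makes an early failure unlikely, but says nothing about this later patterning. Cells can express both pancreatic markers while retaining strong SOX2, which suggests an anterior or gastric tendency, or strong CDX2, which suggests an intestinal one. Two batches with the same headline percentage could therefore hold quite different numbers of well-specified progenitors.

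Consider the other candidates for the two spare channels. AFP would reveal liver-like cells, but these should mostly fall outside the double-positive gate already. Chromogranin A would reveal premature endocrine cells, but those tend to lack NKX6.1 and are also largely excluded. C-peptide is tempting because it is the final readout, yet at this stage it often marks cells that become polyhormonal. SOX2 and CDX2 are more likely to add information about the cells she would otherwise count as successes.

Next, remember that flow reports only cells that come through dissociation and pass the viability gate. A sparse or dying batch can show an excellent percentage among those left. Since her goal is yield, she needs a live cell count from a known fraction of each culture, harvested in the same way.

She should therefore stain for PDX1, NKX6.1, SOX2 and CDX2 together, with a fixable viability dye. Within the double-positive gate, she should find the cells with neither strong SOX2 nor strong CDX2, using the same thresholds throughout. Weak expression can occur in normal pancreatic progenitors, so it should not disqualify a cell. She then multiplies their share of live cells by each batch's total live count and takes the top two, even if both come from one line.

This is a reasonable prediction rather than a validated potency test. It deserves moderate confidence when batches differ by much more than their duplicates do, and little when they are close.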